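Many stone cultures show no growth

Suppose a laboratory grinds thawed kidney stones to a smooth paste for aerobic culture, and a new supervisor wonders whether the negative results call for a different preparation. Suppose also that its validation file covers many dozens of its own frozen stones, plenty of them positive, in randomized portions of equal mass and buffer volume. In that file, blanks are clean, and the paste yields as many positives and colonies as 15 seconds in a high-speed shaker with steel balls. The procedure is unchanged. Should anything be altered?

Preparation is a real suspect when thawed stones receive only a brief hand grind. About a quarter of the stones that grow after metal-bead beating are then missed, and the remedy is one 15-second beating cycle.

Here the validation file settles the matter. The shaker with steel balls is a bead beater, and this laboratory's thorough grinding equals it in both positivity and colony counts. Randomizing the portions and matching their mass and buffer volume makes that a fair comparison. There is no recovery gap for a change of equipment to close.

Continue grinding to the same smooth consistency, take a buffer-only blank through each batch, and identify sparse growth as usual. Report an empty plate as no growth at the method's detection limit, which is 100 colony-forming units per mL if 10 µL is plated. Such a result does not certify a sterile stone under either preparation. Accept the negative cultures on those terms and keep the validated procedure.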